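An electrophysiologist would naturally assume that a light-driven pump giving no current in frog egg cells is inactive. Yet a fluorescent protein attached directly to its tail can silence a working pump, possibly by obstructing it or hindering its delivery to the surface. Recording from more cells would only repeat the mistake, because a label's influence travels with the construct into every replicate.

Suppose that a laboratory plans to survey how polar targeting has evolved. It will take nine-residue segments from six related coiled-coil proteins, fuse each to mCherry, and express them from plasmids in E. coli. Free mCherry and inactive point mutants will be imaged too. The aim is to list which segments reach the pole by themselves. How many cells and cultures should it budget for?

Each segment, like the pump, will be seen in just one labelled form, and no sample size separates a molecule's own contacts from those that its label adds or blocks. Foci are the readout here, as current was there, but the likely error is a false positive. Although sold as a monomer, mCherry appears to self-associate in bacteria, supplying the pairing once provided by a coiled coil. The list could come out too long while every control stays diffuse.

The budget should therefore go first to constructs. Fuse each segment to superfolder GFP with lysine at position 206, a strict monomer, and to two dimerizing variants, with alanine at 206 or tyrosine at 149. Include the free tags, and check that fusions are intact and similarly abundant. Then score the fraction of fluorescent cells with foci, using about 100 cells in each of three cultures per construct. Segments that localize only with dimerizing tags belong in a separate column, headed "sufficient when dimerized".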